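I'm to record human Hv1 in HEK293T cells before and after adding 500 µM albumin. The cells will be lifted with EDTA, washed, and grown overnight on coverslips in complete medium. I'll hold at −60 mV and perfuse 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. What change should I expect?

Could my starting condition already be doing albumin's work? An active baseline shrinks the difference left to measure, as when a drug's solvent eases a mouse's infection and leaves the drug less to cure. With Hv1 in these cells, external chelator shifts activation by about −40 mV and can hide albumin's effect entirely, probably by saturating gating.

But that requires chelator around the channel during recording. My EDTA is washed away the day before, the cells spend the night in medium containing metal ions, and the perfusate has no chelator.

I'll make the ordinary paired comparison, expecting a shift of roughly −45 mV and a larger current at 0 mV that subsides on washout.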